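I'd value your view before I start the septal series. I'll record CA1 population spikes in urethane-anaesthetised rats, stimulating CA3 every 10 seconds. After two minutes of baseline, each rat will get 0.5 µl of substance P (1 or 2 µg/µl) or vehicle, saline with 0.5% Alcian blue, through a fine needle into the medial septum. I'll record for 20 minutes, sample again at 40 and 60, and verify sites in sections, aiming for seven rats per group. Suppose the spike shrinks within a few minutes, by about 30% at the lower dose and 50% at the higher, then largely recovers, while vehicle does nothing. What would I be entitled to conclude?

The least obviously inert ingredient is Alcian blue, a cationic dye that binds tissue polyanions. It could disturb septal neurons, but the flat vehicle response argues against any appreciable effect of dye, saline, needle or volume, and also against drift from urethane or repeated stimulation. Substance P is itself positively charged, so strong sequestration by the dye is unlikely. The comparison holds provided the peptide is dissolved in that same vehicle.

Tubing can adsorb substance P, and its methionine can oxidise. At roughly 0.7–1.5 mM in fresh solution, these losses should be small, and would weaken the response without creating one.

Spread matters more for the wording. A 0.5 µl injection occupies a sphere about 1 mm across before diffusing, so adjacent septum or diagonal band may be exposed, and the tissue-bound dye marks the tip better than the peptide's reach. Rapid onset nevertheless favours local action over diffusion to the hippocampus.

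The result would support the conclusion that substance P delivered to the medial septal region is sufficient to suppress CA3-evoked CA1 population spikes, largely reversibly and in an apparently dose-related way, under urethane. It would not yet identify the receptor, the pathway or a role for endogenous peptide. The series can proceed as planned.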